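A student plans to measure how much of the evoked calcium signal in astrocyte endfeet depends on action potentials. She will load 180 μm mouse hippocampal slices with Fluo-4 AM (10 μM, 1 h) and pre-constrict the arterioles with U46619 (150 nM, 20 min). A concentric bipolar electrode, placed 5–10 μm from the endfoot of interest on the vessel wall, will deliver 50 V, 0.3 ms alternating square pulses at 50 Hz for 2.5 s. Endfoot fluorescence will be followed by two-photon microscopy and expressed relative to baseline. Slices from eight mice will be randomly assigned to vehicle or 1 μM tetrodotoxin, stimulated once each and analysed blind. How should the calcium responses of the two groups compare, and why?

The intended signal passes from electrode current through axonal spikes and transmitter release to endfoot calcium. Tetrodotoxin at 1 μM blocks the spikes, but the current can take other routes.

Fifty volts across roughly 100 μm between the poles gives a field of several kilovolts per centimetre, and the endfoot lies almost against the tip. Even a tenth of that field imposes roughly half a volt across a 10 μm structure, enough for electroporation, and the train contains about 125 pulses. Alternating polarity limits electrolysis but does not prevent membrane charging. Calcium can therefore enter directly, while depolarised terminals and injured cells release glutamate and ATP without spikes. Fluo-4 reports all these sources alike, and a large direct rise could approach saturation, hiding the neuronal share in the final ratio.

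Both groups will therefore probably show large, similar responses, with tetrodotoxin causing little or only partial reduction. This would reflect direct stimulation and would not show that physiological endfoot signals are independent of action potentials. She should move the electrode a few hundred micrometres away onto afferent fibres, use the lowest effective current, and confirm that responses recover, repeat and are blocked by tetrodotoxin.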